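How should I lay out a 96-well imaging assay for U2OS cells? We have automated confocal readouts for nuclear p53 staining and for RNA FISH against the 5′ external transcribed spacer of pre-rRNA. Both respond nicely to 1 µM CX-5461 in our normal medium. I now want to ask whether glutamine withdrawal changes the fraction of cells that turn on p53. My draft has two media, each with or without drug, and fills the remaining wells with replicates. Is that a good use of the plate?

Spend those spare wells on a CX-5461 dose series in each medium, reaching 10 µM. After glutamine withdrawal, 1 µM may leave pre-rRNA undepleted and p53 at baseline, whereas about 10 µM can bring back both responses. Your draft could therefore score cells as unable to respond when they were never effectively stressed, and more replicates would not reveal the error. Nobody has pinned down the reason for the resistance, although production of the MDM2-inhibiting proteins uL5 and uL18 carries on.

I would give half the plate 4 mM glutamine and half none for about 16 hours. Then apply vehicle, 1, 3 or 10 µM for 8 hours, with MDM2 inhibitor wells on both halves as p53 positive controls. Make dilutions in the matching medium so that you never refeed by accident.

Express FISH and p53 intensities relative to vehicle wells on the same half. Nucleoli change shape under stress, so back up the FISH with spacer RT-qPCR from sister wells. Pick the lowest concentration that both reduces pre-rRNA and increases p53, and report responder fractions together with dose and depletion. Two unchanged channels suggest an ineffective dose. Lost FISH signal with no p53 is the pattern that justifies looking further down the pathway.

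On a second plate, pulse with 5-ethynyl uridine to check synthesis, as FISH also reflects how long the RNA survives. Should the two disagree, add 20 µM actinomycin D and collect wells across an hour. Natural-log abundance against time has slope −k, and the half-life is ln(2)/k.

Also stain for γH2AX, check that uL5/uL18 siRNA removes the p53 signal, and run BMH-21 over its own range. CX-5461 acts on topoisomerase II too, so bright nuclei alone do not prove nucleolar stress.

Support for the 10 µM figure is limited to colorectal cultures, so let your own U2OS curve decide.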